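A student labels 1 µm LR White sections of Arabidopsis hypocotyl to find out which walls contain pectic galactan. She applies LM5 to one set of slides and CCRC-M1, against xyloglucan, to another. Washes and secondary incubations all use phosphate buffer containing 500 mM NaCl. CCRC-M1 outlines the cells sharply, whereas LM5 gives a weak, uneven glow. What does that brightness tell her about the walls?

Fluorescence requires an accessible epitope, a primary that stays bound, and a secondary that detects it. Roughly,

signal above background = E × R × D,

where E is accessible epitope, R is the fraction retaining primary, and D is detection efficiency.

Weak signal implies low E only if R and D are adequate. CCRC-M1 establishes neither, since it is a different primary, detected with anti-mouse rather than anti-rat. Moreover, 500 mM NaCl can make LM and JIM labeling inconsistent, probably by lowering R. That mechanism is untested, and the observation comes from a single laboratory.

She must therefore vary salt alone. Adjacent sections hold E steady, while identical antibody lots, dilutions, times and exposure standardize detection. Primary can detach in any later bath, so she uses 100 mM NaCl for all washes and the secondary dilution on one set, and 500 mM on another. Both include known positive tissue and no-primary controls.

Specific recovery at 100 mM implicates salt and calls for relabeling. Positive tissue that is dim in both points to the antibodies. Bright positive tissue beside a dim hypocotyl at 100 mM indicates low E, although masked galactan could still be present.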